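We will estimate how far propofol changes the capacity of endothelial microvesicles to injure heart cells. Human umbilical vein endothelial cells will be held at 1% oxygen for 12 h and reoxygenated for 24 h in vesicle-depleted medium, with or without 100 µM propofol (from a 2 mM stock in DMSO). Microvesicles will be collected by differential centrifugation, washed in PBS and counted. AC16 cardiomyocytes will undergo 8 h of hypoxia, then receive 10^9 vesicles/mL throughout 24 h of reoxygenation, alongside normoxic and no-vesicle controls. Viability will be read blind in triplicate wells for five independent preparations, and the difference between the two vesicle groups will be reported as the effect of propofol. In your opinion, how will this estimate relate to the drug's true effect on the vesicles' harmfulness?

Your viability readout responds to anything in the vesicle pellet that changes AC16 survival, so the question is what differs between the two donor cultures. Reaching 100 µM from a 2 mM stock is a 1:20 dilution, which puts the propofol-treated endothelial cells in 5% DMSO for at least 24 h. As described, the comparison cells get none. That is about fifty times the customary 0.1%, and adds roughly 0.7 M of solvent. Such exposure is likely to disturb membranes, alter gene expression and kill some cells, especially after hypoxia.

Washing should dilute free DMSO to negligible levels, so direct solvent carryover is not a serious worry. However, it cannot undo changes in what the cells released. Stressed and dying cells shed vesicles with different cargo, along with apoptotic fragments that pellet and count as microvesicles. Dosing at 10^9/mL equalises particle numbers but leaves that difference in composition intact.

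If propofol did nothing at all, you could therefore still see a reproducible difference across all five preparations. Your normoxic and no-vesicle controls would not expose it, because neither tests solvent treatment of the donor cells. DMSO also scavenges radicals and could mimic protection, although at this dose and duration I would expect injury to dominate.

Your estimate will measure propofol plus 5% DMSO against neither, and cannot be attributed to the drug. My best guess is that it will understate any protection, or even make propofol look harmful, but the direction needs a test. Use a 100 mM stock, which propofol readily allows, and put the resulting 0.1% DMSO in both donor groups. Check endothelial viability at harvest too. Simply adding a 5% vehicle control would only tell you what propofol does in solvent-damaged cells.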